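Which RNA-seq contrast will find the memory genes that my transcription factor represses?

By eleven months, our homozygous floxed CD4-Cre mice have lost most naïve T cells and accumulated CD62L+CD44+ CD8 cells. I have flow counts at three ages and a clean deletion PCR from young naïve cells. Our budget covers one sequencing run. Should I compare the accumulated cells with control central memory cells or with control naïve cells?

Hold the run, because either contrast may compare two populations that both have your factor. Naïve cell loss creates lymphopenia, in which the occasional undeleted cell can expand and turn CD44-high. Your PCR from young naïve cells cannot tell you what accumulated later.

First sort six populations from young and old mice: naïve, CD62L+CD44+ and CD62L−CD44+, each for CD4 and CD8. Replacement can affect either lineage, even early and at ordinary CD44-high frequencies. Genotype each for floxed and deleted alleles. If you see two bands, measure the floxed exon by qPCR against an unaffected locus and Cre-negative floxed cells. Then r = 2^(−ΔΔCt), and the fraction of cells with a working copy is between r and min(2r, 1).

Let that choose your contrast. If the accumulated cells retain the gene, they reveal a disadvantage of mutants and say nothing about repression of memory. Sequence young subsets with verified deletion against matching control subsets instead. If they are fully deleted, use phenotype-matched controls, remembering that homeostatic expansion could also shape their expression.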